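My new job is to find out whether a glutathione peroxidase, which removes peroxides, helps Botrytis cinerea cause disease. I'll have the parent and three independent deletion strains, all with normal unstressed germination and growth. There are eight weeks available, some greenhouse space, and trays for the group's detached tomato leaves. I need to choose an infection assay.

A stray mutation is the obvious worry, but three independent strains let me catch that.

What bothers me more is asking whether something is ever needed while planning to look in only one place. If that place doesn't call on it, losing it changes nothing. Aspergillus niger mutants unable to make resting bodies resemble their parent until detergent on suitable agar induces the parent to make some. Nobody knows why, so I'm borrowing only the pattern.

The trays could be my uninduced plates, leading me to dismiss a useful enzyme. Detached tomato conceals much of the impairment of other detoxification mutants, perhaps by exposing them to fewer oxidants.

I'll therefore run attached bean, Nicotiana benthamiana and Arabidopsis alongside it, with 100,000 ungerminated conidia/mL, scoring at 48–60 hours in three runs. My model will include strain × host. Afterwards I'll divide the mutant-to-parent ratio on burst-impaired Arabidopsis by that on normal plants. A confidence interval above one would point to host oxidants, even if rescue is only partial.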